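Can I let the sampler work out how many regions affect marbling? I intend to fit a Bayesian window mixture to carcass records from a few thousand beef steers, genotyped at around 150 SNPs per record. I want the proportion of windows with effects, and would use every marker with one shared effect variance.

At that density, simulated cattle traits with common causal variants in a tenth of windows come back with nearly all windows included. Are the extras fitting noise? My guess is yes. Separate window variances merely leave the proportion near its start.

Simulate known proportions on your steers' genotypes. Fit the shared-variance model from 0.04 and 0.4, using both all markers and an evenly spaced dozen or so per record. Keep your plan if the full set recovers the truth. If only the sparse set does, begin by trying its estimate as a fixed value at full density.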